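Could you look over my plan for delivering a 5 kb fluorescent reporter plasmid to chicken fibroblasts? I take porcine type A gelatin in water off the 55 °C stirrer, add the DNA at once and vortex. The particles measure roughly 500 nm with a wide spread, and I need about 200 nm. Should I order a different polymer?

Rejecting gelatin now would blame the polymer for a likely effect of mixing temperature. Combining it with DNA at 55 °C tends to give particles about twice as wide and far less uniform. Keep dissolving at 55 °C, then equilibrate gelatin and plasmid separately at 37 °C. Add the DNA to an equal volume of gelatin, vortex hard for one minute and remeasure. To prepare the finished particles for culture medium, run four rounds of 30 minutes at 55 °C and 5 minutes at 0 °C, which stabilizes them without chemical crosslinking.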